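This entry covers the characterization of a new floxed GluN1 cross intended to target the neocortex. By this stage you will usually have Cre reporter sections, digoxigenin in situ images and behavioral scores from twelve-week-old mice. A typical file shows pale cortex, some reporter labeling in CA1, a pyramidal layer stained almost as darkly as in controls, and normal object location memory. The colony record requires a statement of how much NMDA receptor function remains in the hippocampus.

Base that statement on individual neurons. Near-normal staining and behavior can coexist with loss of NMDA currents in roughly half the cells. The color reaction is nonlinear, expressing cells probably mask deleted neighbors, and the remainder may suffice for the task. Evidence for that rough figure is thin, so measure each line.

1. Choose sites from the reporter, but do not count labeled cells as knockouts. Labeling takes one recombination event, while deletion takes two.
2. Sample each relevant subfield and layer at twelve weeks, in several mutants and floxed controls. Loss can vary sharply between layers, and the age must match the behavior.
3. Record spontaneous excitatory currents near −77 mV in magnesium-free solution containing 15 µM glycine and GABA receptor blockers. These conditions unblock NMDA receptors, supply their co-agonist and remove inhibitory events.
4. Block AMPA receptors with 20 µM NBQX. Score a cell positive if slow events persist and 50 µM D-AP5 then abolishes them. Score it negative if it has only fast events that NBQX eliminates. This is the decisive step, because group averages cannot separate mosaic loss from uniform weakening.
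5. Confirm that essentially all control cells are positive and that negative cells had clear events beforehand, so that poor recordings do not pass as deletion. The twenty largest events over two minutes should rise and decay faster in negative cells.
6. Report negative cells over cells tested, the animal count and an exact binomial interval, allowing for clustering within mice. A margin d at expected fraction p needs about 3.84p(1−p)/d² independent cells, or 43 for ±0.15 at one half. The result describes synaptic receptors only.
7. Until recordings exist, enter: "Slightly reduced mRNA signal is consistent with mosaic deletion; a substantial fraction of CA1 neurons may lack functional NMDA receptors, which was not tested." List task performance separately, since it does not measure receptors.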